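Someone making artificial membranes would expect one oil pretreatment to serve for all. But a mixture containing silicone oil, which seals pure lipid, can leave a lipid-polymer blend leaking, for uncertain reasons.  The polymer takes the blame.

Similarly, a yeast polysaccharide and its carboxylated form can be tested for protein binding in one buffer. Extra calcium, by an unsettled mechanism, helps only the modified form, so the standard buffer exaggerates its weakness. Both comparisons partly measure the conditions.

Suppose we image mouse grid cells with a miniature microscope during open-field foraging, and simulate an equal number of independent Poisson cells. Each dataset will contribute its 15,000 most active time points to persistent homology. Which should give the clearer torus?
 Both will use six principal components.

Dissimilar candidates again share one preparation, which rewards whichever it happens to suit. Selection stands where the oil and buffer stood, and I suspect that it will flatter the mouse, making the model seem inadequate.

In rat spike recordings, the torus appears in the busiest moments, probably oscillation peaks, and fades under random sampling. Non-oscillating Poisson cells reverse this. Slow imaging may blur those peaks, so the mouse result needs checking. The membranes have an oil that suits both, but no neutral rule is known here. Run high-activity and random subsets of equal size on both datasets, add a simulation with a shared oscillation as a control, and report whether the winner changes.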